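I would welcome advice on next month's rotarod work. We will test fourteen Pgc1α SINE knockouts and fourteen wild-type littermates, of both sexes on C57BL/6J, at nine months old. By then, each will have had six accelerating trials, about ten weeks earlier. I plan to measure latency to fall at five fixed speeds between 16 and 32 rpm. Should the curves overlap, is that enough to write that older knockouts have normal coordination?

No, because overlapping curves are what you should expect from these mice even though they are impaired. After a handful of accelerating trials, knockouts of this age perform like equally experienced controls at every speed, in both sexes. They still do worse on a rapidly reversing rod that they have never met. Giving both genotypes equal practice does not secure your conclusion, and you cannot count on the ten-week break to do so.

1. Run your fixed-speed series as planned.
2. That same week, give each mouse two reversal trials. Set the rod to 10 rpm, switch its direction about every 15 seconds, and record latency to fall, stopping at 5 minutes. This is the step that matters most.
3. Repeat the accelerating protocol too, so that familiar and unfamiliar tasks are compared at one age.
4. State the number, type and timing of all earlier trials alongside the results.

Avoid attributing the overlap to learned compensation, which is plausible but unproven. If only the reversal trials separate the genotypes, report a motor deficit that the other protocols miss in experienced mice.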